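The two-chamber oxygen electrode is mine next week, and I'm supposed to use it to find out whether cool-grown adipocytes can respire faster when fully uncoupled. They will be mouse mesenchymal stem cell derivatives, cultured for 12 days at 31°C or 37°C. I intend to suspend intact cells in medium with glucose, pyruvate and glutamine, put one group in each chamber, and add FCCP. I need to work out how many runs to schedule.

I need two runs per batch, with the water jacket at 31°C for one and 37°C for the other. These adapted cells show a higher maximum than controls at 31°C, and the difference disappears at 37°C. I have no reason to think an electrode would spare me that.

Each run gets fresh cells from both groups and its own oxygen calibration. I'll add FCCP stepwise to the peak, subtract the rate after rotenone and antimycin, and compare chambers within the run. I'm scheduling both temperatures and recording each maximum with its jacket setting.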